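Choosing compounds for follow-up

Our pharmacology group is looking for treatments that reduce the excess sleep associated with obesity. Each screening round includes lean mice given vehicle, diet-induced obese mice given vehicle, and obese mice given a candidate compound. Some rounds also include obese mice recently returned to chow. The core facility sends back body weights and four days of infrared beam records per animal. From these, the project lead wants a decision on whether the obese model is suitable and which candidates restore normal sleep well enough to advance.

1. Base both decisions on EEG/EMG. Obese mice generally sleep about one to two hours more per day, especially during darkness, yet the rule that scores 40 seconds without a beam break as sleep can make them look like lean controls. You could reject a sound model, or credit an ineffective compound with restoring normal sleep.

2. Do not try to rescue the screen with cutoffs of 20, 30 or 50 seconds. These also miss the EEG difference, so a stable ranking can still be wrong.

3. Report the existing files as locomotor activity. Compare each animal's counts by lighting phase and in two-hour windows, and mark the effect on sleep as undetermined. More movement does not establish less sleep.

4. Record EEG/EMG in every arm. First confirm that obese vehicle controls sleep more than lean ones, since there must be an excess to treat. Then estimate each compound's effect as mean treated sleep minus mean obese vehicle sleep, by phase and with confidence intervals.

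5. Verify that obese controls keep gaining weight. Tethering in thinly bedded beam cages without nesting material can prevent normal gain and weaken the model.

6. In rounds with a diet switch, regress sleep and activity separately on current weight and percentage change, calculated as 100 × (current weight − pre-switch weight) / pre-switch weight. Diet can move sleep without a parallel shift in activity.

7. Qualify any cheaper readout, including video, against simultaneous EEG in every arm and phase. Each mouse's bias is proxy sleep minus EEG sleep. The difference between two arms' mean biases is the error in their comparison, and it must be small beside the effect sought. Confirm tuned settings in separate animals to guard against overfitting.

8. Apply no correction factor to past rounds, because none is established. The evidence is confined to male C57BL/6J mice and does not cover longer cutoffs or other sensors, so use step 7 to check your own setup.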